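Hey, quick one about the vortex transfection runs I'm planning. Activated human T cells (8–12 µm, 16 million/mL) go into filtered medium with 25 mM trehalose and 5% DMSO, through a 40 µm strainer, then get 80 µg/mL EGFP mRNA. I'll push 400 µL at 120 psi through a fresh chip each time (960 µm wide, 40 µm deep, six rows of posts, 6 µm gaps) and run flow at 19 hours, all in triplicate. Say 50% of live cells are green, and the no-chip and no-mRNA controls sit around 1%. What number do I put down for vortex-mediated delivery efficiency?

Green fluorescence at 19 hours means that mRNA reached the cytosol and was translated in a surviving cell. It carries no record of how the membrane opened. Autofluorescence or uptake promoted by DMSO and trehalose could contribute, but controls near 1% make these far too small to explain 50%. Passage through the chip is therefore responsible for nearly all the signal.

The harder question is what the chip does to the cells. Debris could narrow the gaps and squeeze them, although straining and fresh chips limit that. Here, however, no debris is needed. The clean gaps are 6 µm wide and the cells are 8–12 µm across, so each must be compressed by about 25–50% in width at each of six rows. The 40 µm depth lets a cell bulge vertically, but does not let it avoid the slit. Rapid deformation of this size is an established way to permeabilize cells and load them with mRNA.

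If there were no vortices at all, this device could thus still give many green cells, with both controls still at 1%. Squeezing could plausibly account for most or all of the effect, and neither control separates it from anything happening in the wakes of the posts.

No vortex-mediated efficiency can be assigned from these runs. The number to record is 50% EGFP-positive among live cells, or about 49 percentage points above background, labelled as chip-mediated transfection and accompanied by viability and recovery. A vortex claim needs gaps comfortably wider than the largest cells, roughly 20 µm or more, with shedding confirmed at the operating flow. Ideally, that chip would be compared at similar flow with a version that suppresses shedding.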